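In duplex qPCR for Borrelia and Anaplasma, NucleoSpin blood-kit extracts of female Ixodes ricinus removed from dogs and cats can block detection completely. With 10 µl of template per 25 µl reaction, each target goes undetected in about a third of negative extracts even after a 10,000-copy spike, so accepting those negatives underestimates prevalence. Results differ between labs, however, so check for this in your own extracts.

An unidentified inhibitor in the extract is responsible. It occurs at every feeding stage, including flat ticks. The start of feeding may introduce or activate it, but field origin or handling could also explain it. With a strong spike, reactions mostly either fail outright or give their usual Cq, so a few good extracts say little about the rest. One target in a duplex can also fail while the other amplifies.

Using 2 µl restores detection of a strong spike, whereas 5 µl only reduces the failures. Small volumes cost sensitivity, though. About half of test-positive ticks yield fewer than 100 copies per 100 µl eluate, and at 10 copies, duplicate 2 µl wells detect at most a third. One way to catch both light and masked infections is to screen in duplicate at 10 µl and retest every negative at 2 µl.

A positive at 10 µl stands for that target, because inhibition cannot create one. With the same kit and assay, that volume also works for unfed, colony-bred females. The effect is not established for wild questing ticks, other life stages, species or hosts, or other kits and assays, so run the same check on those.

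For the check, choose about 20 negative extracts spanning your hosts and feeding stages. Spike both targets into the master mix, ideally near the loads you need to detect but high enough to amplify reliably alone. Run each extract at your usual volume and at 2 µl, beside a spike-only control. Count failures for each target separately, and look for Cq delays too.

If nothing is inhibited, keep your usual volume and continue spot checks, since zero failures in 20 still allows a rate of about 15%. If inhibition persists at 2 µl, first try further dilution or re-purification, then repeat the spike.

Run this check before you calculate prevalence. When 2 µl clears the failures or delays, use that volume to retest every extract that was negative for either target.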